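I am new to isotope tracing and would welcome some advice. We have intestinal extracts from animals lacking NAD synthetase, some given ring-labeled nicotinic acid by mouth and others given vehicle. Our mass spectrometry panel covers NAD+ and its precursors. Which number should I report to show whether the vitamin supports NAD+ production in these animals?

Report the dosed mean minus the vehicle mean for total NAD+, in absolute amount per tissue mass, with a confidence interval. Do the same for unlabeled NAD+.

Label incorporation alone can miss the effect. BST1 can replace the tagged base of nicotinic acid riboside with the animal's own nicotinamide, giving nicotinamide riboside and then NAD+ with no tag.

Matching total and unlabeled gains support this route if labeled nicotinic acid riboside and unlabeled nicotinamide riboside also rise. Otherwise, leave the route open, since reduced breakdown could enlarge the pool too.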